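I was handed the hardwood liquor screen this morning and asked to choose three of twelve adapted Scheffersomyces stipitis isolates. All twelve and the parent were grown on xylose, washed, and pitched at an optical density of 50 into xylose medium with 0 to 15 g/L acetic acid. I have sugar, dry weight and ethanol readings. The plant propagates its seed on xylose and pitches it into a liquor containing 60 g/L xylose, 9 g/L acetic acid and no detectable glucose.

Uptake in a dense pitch largely reflects the enzymes that cells bring with them, because little new growth occurs during the assay. Cells coming from glucose must first induce xylose metabolism, and acetic acid makes that harder. If adaptation improved that transition, a screen of xylose-grown cells could bury the best strain for a glucose-first process. For such a process I would want both precultures.

Does our yeast ever make that transition? The seed grows on xylose and enters liquor without glucose, so it arrives induced and has nothing to switch from. The screen already matches the plant, and a glucose-grown ranking would not change my choice.

I will use the existing data. For each flask, I will divide the fall in xylose concentration by elapsed time and mean dry weight per liter, over one interval from pitching to before the first flask runs out. I will compare isolates with the parent, concentrating on acid levels near 9 g/L, and check ethanol yields. The top three then go into actual liquor to confirm their volumetric rates.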